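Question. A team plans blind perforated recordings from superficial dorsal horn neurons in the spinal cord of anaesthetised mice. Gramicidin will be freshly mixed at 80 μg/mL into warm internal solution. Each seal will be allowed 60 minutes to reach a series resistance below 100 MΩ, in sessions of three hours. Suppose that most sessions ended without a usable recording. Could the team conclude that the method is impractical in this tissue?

Model answer. The proposed conclusion rests on successes per session, a figure that combines the chance of success with the time devoted to each failure. If successful attempts reveal themselves early, a long time limit depresses that figure without improving the odds. A serviceable method can then look hopeless.

Here an empty session represents no more than three fully waited seals. Even a respectable success rate per seal could leave many sessions blank, so the result would not separate resistant neurons from too few attempts.

There are grounds for suspecting that the hour is excessive. In superficial cortex of living mice, the same solution perforates usable patches within about ten minutes, and those remaining above 100 MΩ reportedly never become usable. Waiting an hour there wastes 50 minutes per failure. Since this rests on one laboratory's experience and has no known cause, it cannot simply be assumed for spinal neurons.

The team should remake the solution, then plot series resistance every 30–60 seconds from each gigaseal, including failures. A few slow patches should be followed to the hour. If successes arrive within ten minutes and the slow patches never become usable, they should discard any patch above 100 MΩ at ten minutes, and judge the method on the larger number of seals that this permits.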